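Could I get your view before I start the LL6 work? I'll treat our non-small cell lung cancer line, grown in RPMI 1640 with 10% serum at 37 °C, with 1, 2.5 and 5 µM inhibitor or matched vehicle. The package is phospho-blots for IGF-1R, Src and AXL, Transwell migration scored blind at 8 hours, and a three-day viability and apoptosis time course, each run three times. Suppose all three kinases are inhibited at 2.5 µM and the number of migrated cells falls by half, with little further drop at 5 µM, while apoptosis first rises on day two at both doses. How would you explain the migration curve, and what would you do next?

Let's follow a cell into the insert. It settles and attaches while LL6 reduces kinase signalling, probably within minutes to a few hours. It then crawls through a pore or fails to, and we score it at eight hours.

Could it be dying instead? For cell loss to explain the count, we would need roughly half the cells dead or disabled within those eight hours. Yet apoptosis first rises on day two, so our cell is very probably still viable when scored, assuming treatment starts around seeding. Eight-hour viability under the insert's medium conditions would confirm that. Could it simply have stopped dividing? With a doubling time of roughly a day or more, even immediate, complete arrest would lower relative numbers by only about a fifth.

We would read the curve as a real reduction in migration that levels off because the targets are already largely inhibited at 2.5 µM. The remaining movement probably depends on other pathways, with apoptosis a later consequence. Next we would fill in doses below 2.5 µM to compare migration with each phospho-signal, then use selective inhibitors or knockdowns of IGF-1R, Src and AXL, singly and together, to find which reproduce the effect.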